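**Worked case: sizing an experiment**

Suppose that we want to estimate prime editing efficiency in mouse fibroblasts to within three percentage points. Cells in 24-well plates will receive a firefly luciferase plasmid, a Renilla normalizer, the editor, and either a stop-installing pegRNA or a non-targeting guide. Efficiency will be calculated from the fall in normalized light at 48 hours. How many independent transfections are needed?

Before counting replicates, ask what separates the groups. One has machinery stationed on the gene and the other has none, so they differ in more than the change being written. Whenever a control leaves out the means of delivery, anything that delivery does is booked to the payload. Empty lipid-protein disks, for instance, can increase mouse blood progenitor numbers for unknown reasons, and a comparison with buffer awards that growth to their cargo.

Here the carrier is the guided nickase, and the payload is the stop codon. In HEK293T cells, a targeted nickase can lower reporter protein with no edit and no drop in mRNA. Fibroblasts may behave similarly, in which case extra replicates would only tighten the error bars around an overestimate. Renilla corrects for transfection, but cannot be assumed to remove this bias.

Begin with a pilot of, say, three transfections. Add a group receiving the same pegRNA with Cas9 H840A nickase lacking reverse transcriptase, whose shortfall from the non-targeting group measures the background. Collect DNA alongside the lysates and deep-sequence the target. Define efficiency as exactly edited reads divided by all aligned reads, and choose the final replicate number from the scatter in those values.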